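What else must go right before a test can say yes? A rat recovering from spinal injury earns time on a rotating rod only if it is able to hold on and also chooses to. Many make no attempt, and recording them as zeros makes the group seem more disabled than it is.

A patient's cells stain for the copper pump ATP7A only if enough of it collects in one place, the Golgi. Plentiful but dispersed protein can be mistaken for degraded protein. Cooperation and concentration are both hidden entry requirements, and cases that fail them are wrongly counted as lacking the property of interest.

**A worked case**

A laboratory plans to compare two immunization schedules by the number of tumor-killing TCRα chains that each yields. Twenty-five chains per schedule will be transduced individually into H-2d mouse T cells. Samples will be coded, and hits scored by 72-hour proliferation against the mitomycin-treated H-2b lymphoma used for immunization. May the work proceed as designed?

The entry requirement here is cell division. A chain that confers killing without proliferation resembles the capable rat that will not try, or the pump too scattered to see. Such chains can make up about half of the killers, probably because tumor cells costimulate weakly. Both totals risk being too low, and unequal losses could favor the wrong schedule.

The design needs a parallel screen against H-2b splenocytes. Culture 300,000, mitomycin-treated and washed, with 100,000 responders for 72 hours, including responder-strain controls, and advance chains that pass with either stimulator. A refusing rat can be spotted by watching, but a silent well offers no such clue, so include some double negatives as well. Compare the schedules by killing: after 24 hours with untreated fluorescent lymphoma at 2:1, count chains that give significantly more propidium-positive targets than control T cells do and spare a syngeneic tumor.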